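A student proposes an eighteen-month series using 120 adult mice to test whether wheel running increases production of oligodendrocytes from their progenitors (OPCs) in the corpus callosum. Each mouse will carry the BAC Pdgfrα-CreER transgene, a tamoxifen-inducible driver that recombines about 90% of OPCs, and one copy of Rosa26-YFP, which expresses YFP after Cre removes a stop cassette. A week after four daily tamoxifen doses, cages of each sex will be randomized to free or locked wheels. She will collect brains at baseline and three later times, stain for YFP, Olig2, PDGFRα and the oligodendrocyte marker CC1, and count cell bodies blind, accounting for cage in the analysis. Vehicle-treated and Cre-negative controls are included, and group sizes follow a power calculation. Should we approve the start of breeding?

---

Eighteen months and 120 mice make this worth checking for anything that the labelling system does to the biology. My first thought is the driver. A knock-in at Pdgfra could remove one copy of a receptor that governs OPC proliferation, which might alter the very response being measured. This is a BAC transgene, however, so both native copies should remain intact, and any insertion effect is shared by runners and controls. Losing one Rosa26 copy to the reporter is, as far as I know, harmless.

Tamoxifen is also an oestrogen receptor modulator, and I know that it can influence OPC differentiation. Some may linger after a week. But every experimental mouse receives it before randomization, so running cannot affect the main labelling period. With about 90% of OPCs already recombined, late labelling has little room to create a difference, and the unlabelled minority is unlikely to hide one.

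Could YFP mark the wrong cells? Pdgfra is also expressed by perivascular and meningeal fibroblasts, but they lack Olig2. CC1 can stain some astrocytes, but requiring YFP and Olig2 together largely settles that. Oligodendrocytes made just after dosing will be labelled before any wheel turns, and the baseline brains measure that starting population. Cytoplasmic YFP shows compact myelin poorly, which would matter if she were counting sheaths, but she is counting cell bodies.

The locked wheel is still something to climb on and shelter beside, which usefully matches enrichment between groups. Cage mates will run unequal amounts, but the cage is what gets randomized, and the analysis respects that. Finally, extra labelled oligodendrocytes could reflect either more differentiation or better survival of new cells. Both increase net production, which is a fair reading of her question.

The vehicle and Cre-negative animals cover leaky recombination and background signal, and the numbers follow a power calculation. I cannot promise that running will have an effect, but I am reasonably confident that this design would measure one honestly. I would approve the start of breeding without changes.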